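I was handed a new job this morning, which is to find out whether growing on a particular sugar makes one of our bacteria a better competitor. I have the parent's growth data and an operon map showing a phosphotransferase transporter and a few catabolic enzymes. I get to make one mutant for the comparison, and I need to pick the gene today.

My instinct is to remove the transporter, but a related one might let the sugar in anyway. I would then be comparing two strains that both eat it. I will instead delete the earliest enzyme unique to this pathway with no likely stand-in, and check for growth on the sugar alone over three days. That block might trap a harmful sugar phosphate, so I also need mutant-only broth curves with and without sugar. If it suffers at every useful dose, I must say that its disadvantage includes sensitivity as well as lost food.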